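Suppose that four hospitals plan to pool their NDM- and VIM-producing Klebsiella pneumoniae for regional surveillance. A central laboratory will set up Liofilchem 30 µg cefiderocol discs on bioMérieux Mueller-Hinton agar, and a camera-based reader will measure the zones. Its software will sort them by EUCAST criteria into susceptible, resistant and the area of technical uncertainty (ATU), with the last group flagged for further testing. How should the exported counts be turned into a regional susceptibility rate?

Obtain a broth microdilution minimum inhibitory concentration (MIC) for every isolate in the resistant group as well as the ATU group, and only then calculate the rate.

To see why, split the N isolates into C with clearly susceptible zones, A within the ATU and B below it. Clearly susceptible zones agree with microdilution, so all of C count. If fractions a and b of the other groups are susceptible by MIC, then:

Susceptible fraction = (C + aA + bB) / N.

Following only the software's flags gives (C + aA) / N, which assumes that b is zero. For these organisms, discs and agar, however, expect commercial microdilution to put a near nine tenths and b near three quarters. A camera measures the same zones as a ruler, so automation leaves this disagreement in place.

The missing term is bB/N. If two fifths of the collection fell below the ATU, the shortfall would be about 0.75 × 0.40, or 30 percentage points. That arithmetic cannot tell you which isolates are resistant by both methods, so each needs its own measurement.

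1. Set the software to hold all resistant and ATU results as pending.
2. Test those isolates in iron-depleted, cation-adjusted Mueller-Hinton broth or a validated commercial equivalent, with E. coli ATCC 25922 as the control.
3. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours.
4. Take the first well with a button under 1 mm or only faint haze as the MIC, or read as the kit directs. Count ≤2 mg/L as susceptible, subject to current EUCAST breakpoints.
5. Add the MIC-susceptible isolates to C and divide by N.

Label any interim figure containing unconfirmed disc resistance as a provisional lower estimate. Issue the final regional rate, with its method stated, once the pending group is cleared.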